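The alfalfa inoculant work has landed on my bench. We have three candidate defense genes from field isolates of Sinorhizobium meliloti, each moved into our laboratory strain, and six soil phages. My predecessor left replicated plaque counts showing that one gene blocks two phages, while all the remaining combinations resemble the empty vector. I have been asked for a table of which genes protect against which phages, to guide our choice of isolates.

The entries I trust least are the negatives. A plaque tells me that an infection spread far enough to see, but says little about how many progeny each cell released. A gene that quartered the yield might preserve every plaque while leaving 64-fold less phage after three cycles. More plates would carry the same bias. I therefore need to measure multiplication in liquid for all eighteen combinations.

First I'll check that the genes don't slow growth, since sluggish cells can make less phage anyway. Then I'll bring the test and vector strains to the same exponential density, inducing them alike.

Each culture gets the same dose, between 0.001 and 0.01 phage per cell, as does a flask of sterile medium that supplies my input titer. Three hours of shaking may be too short for rhizobia, so I'll run a time course for each phage. I want the control up at least a hundredfold and still rising, because a restrained phage can close the gap after the plateau.

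At that point I'll remove the cells and count every sample on the same permissive strain lacking these genes, to keep defense out of the counting. Fold replication, R, is final titer over input titer. Log protection is log10(vector R / test R), and I'll give its mean and uncertainty from at least three independent cultures.

If the control hardly amplifies, I've learned nothing. Otherwise, R around one or lower means no net replication, and a higher R that stays reliably below the control means partial defense. Residual input limits the protection I can see, and cycle times vary, so I'll compare genes phage by phage.

My table will show both assays, with "no defense detected" only where both are negative. The case for liquid being stronger and steadier rests on one enteric defense family, and my two columns will show whether these genes follow suit. The two clear plating positives stand either way.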